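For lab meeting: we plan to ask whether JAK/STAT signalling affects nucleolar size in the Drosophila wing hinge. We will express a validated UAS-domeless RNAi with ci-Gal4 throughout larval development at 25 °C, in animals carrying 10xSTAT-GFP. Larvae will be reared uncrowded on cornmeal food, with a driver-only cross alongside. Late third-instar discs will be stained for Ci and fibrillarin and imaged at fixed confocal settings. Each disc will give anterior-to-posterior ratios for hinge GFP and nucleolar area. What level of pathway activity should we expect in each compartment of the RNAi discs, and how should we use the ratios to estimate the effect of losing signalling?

Since ci-Gal4 drives in the anterior compartment, I expect anterior hinge GFP to fall, though not to zero, because RNAi is incomplete. GFP perdurance hardly worries me after days of knockdown, and Ci staining will locate the boundary even if the anterior hinge shrinks. The two compartments need not match normally, but the driver-only cross gives me that baseline.

I am tempted to call the posterior wild type, since the hairpin should act cell-autonomously. But that only tells me its receptor is intact. Its activity also depends on how much Unpaired reaches it, and Domeless binds and internalises that secreted ligand. Depleting the receptor across more than half the disc removes a sink, so spare ligand could raise posterior signalling. Unpaired binds matrix, which might confine this to the boundary, but I cannot assume so after such prolonged knockdown. Stress in the anterior could also induce more ligand. Separately, slowing growth in one compartment can slow its neighbour, which could shrink posterior nucleoli whatever their STAT activity.

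Either effect would move my denominator. If posterior signalling rises and enlarges nucleoli, the ratio exaggerates the effect of loss. If posterior nucleoli shrink alongside anterior ones, it hides a real effect. Dividing by the driver-only ratio fixes neither, because those discs have no such response. Fortunately, fixed confocal settings let me compare each compartment directly between genotypes, provided I stain and image them together.

So I expect reduced anterior activity and posterior activity that may be normal or elevated, which makes the posterior too risky to use as an assumed control. I will estimate the effect by comparing anterior hinge nucleolar area in RNAi discs with the same region in stage-matched driver-only discs, treating each larva as a replicate. I will make the same comparison for posterior GFP and nucleolar area, and read the normalised ratios as the effect of knockdown only if both are essentially unchanged.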